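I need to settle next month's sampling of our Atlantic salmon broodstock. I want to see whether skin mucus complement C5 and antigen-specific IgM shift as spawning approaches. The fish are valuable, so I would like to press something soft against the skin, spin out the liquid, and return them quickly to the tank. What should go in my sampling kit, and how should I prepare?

I can't just grab one fabric. Cotton lowers both readings, medical wipes lower C5, and gauze lowers IgM. My starting pair is therefore wipes for IgM and gauze for C5.

First I'll scrape a few spare salmon, divide each sample, and spin portions with each fabric and without any. Dividing each fabric's concentration by the fabric-free one gives me recovery, protein by protein. Tubes aren't skin, so I'll also compare gauze with wipes on opposite flanks before trusting it for C5.

Unless one fabric recovers both proteins well and consistently, I'll pack two and keep their filtrates separate.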